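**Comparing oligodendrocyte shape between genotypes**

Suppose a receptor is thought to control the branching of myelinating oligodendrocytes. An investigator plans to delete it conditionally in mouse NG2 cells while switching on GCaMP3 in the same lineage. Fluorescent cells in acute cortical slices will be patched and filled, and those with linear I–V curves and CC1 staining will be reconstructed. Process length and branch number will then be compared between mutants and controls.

Branching changes with maturation, so the comparison requires cells of known stage. In at least one NG2-lineage GCaMP3 line, barrel cortex cells chosen by live fluorescence lack myelin basic protein (MBP) despite linear curves and CC1+/NG2− staining. A new cross must be checked for the same problem. Stain filled cells of both genotypes for MBP and trace their processes. Describe them by default as putative differentiating oligodendrocytes, stating how they were chosen. Admit to the comparison of myelinating cells only those that bear MBP+ sheaths.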